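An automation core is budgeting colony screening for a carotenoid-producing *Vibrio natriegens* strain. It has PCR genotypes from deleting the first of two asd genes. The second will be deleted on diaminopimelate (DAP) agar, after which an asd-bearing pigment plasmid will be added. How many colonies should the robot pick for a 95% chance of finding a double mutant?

A mutant colony requires both editing and survival. With edited fraction e and relative survival s, the mutant share is

p = es / (es + 1 − e).

The required number of picks is n = ln(0.05) / ln(1 − p).

For the first deletion, the other isozyme kept s near one. For the second, survival depends on DAP rescue, which appears to fail in this species. As s approaches zero, n grows without limit.

Therefore, introduce the plasmid first, expressing asd constitutively without the guide target or homology arms. Low survival is only inferred, so estimate p from a complemented pilot beside a DAP-fed, empty-vector control.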